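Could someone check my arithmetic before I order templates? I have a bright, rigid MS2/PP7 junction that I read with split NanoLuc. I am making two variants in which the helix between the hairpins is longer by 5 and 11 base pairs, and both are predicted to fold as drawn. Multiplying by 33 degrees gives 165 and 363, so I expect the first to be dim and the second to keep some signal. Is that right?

Yes, go ahead and order them. This calculation goes wrong when someone counts the nucleotides of a self-pairing insert, which supplies both strands, and so doubles the rotation. Your lengths are already in base pairs, so use them without halving. Five pairs turn the reporter halves roughly away from each other, which may leave only background. Eleven restore the orientation while adding about 3 nm, so expect partial recovery. Junction geometry makes the angles approximate, so measure both variants beside the original at equal RNA amounts.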